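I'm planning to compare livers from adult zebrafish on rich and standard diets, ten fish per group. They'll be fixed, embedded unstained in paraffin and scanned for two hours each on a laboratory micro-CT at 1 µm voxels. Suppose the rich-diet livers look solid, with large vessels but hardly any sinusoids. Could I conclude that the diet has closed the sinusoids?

That inference treats an invisible space as an absent one. A channel can also disappear because its contents look much like its walls to the instrument, and narrow channels are lost in noise before wide ones. Your sinusoids will hold wax, and the modest density step between wax and protein is probably why mammalian liver can show so little on laboratory scanners. I'd suspect the same in fish, in which case healthy livers could look solid too. Your conclusion needs clearly visible sinusoids in the controls, and histology that agrees.

Paraffin can deliver cellular detail, but success is uneven across labs. Start with a narrow core of control liver, a long scan, drift correction and phase retrieval. Stain sections from that same core. Open sinusoids on the slide that are missing from the scan would show that the imaging is at fault.

In that event, try freeze-drying fixed, unstained spares. Replacing wax with air roughly triples the estimated density step. In human liver it reveals sinusoids and still permits later paraffin embedding, H&E and some immunostains, although zebrafish would need validating. The layout largely survives, but volume can fall to around 30%, so don't report dried diameters as living ones. Measure shrinkage in both diet groups, and keep conventionally processed tissue from each for comparison.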